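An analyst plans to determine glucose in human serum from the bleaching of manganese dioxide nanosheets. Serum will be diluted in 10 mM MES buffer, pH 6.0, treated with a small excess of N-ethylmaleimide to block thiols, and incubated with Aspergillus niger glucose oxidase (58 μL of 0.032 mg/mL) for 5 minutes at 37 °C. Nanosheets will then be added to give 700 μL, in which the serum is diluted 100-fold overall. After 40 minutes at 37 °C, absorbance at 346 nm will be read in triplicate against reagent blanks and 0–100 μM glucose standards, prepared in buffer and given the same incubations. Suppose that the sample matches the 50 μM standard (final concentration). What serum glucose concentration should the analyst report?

What I am really measuring at 346 nm is the manganese dioxide that remains. Peroxide from glucose oxidation reduces it to nearly colourless Mn(II), but other reductants can do the same, so I ask what a glucose-free serum would show.

With thiols blocked, the main candidates are urate and ascorbate. After 100-fold dilution, I expect roughly 3 μM urate and 0.5 μM ascorbate, against 50 μM glucose. Even if only part of the glucose is oxidized, that suggests a bias of several percent to perhaps a tenth, and the faint absorbance of diluted serum works in the opposite direction. Glucose-free serum should therefore sit close to the reagent blank. Catalase could hide some peroxide, but little should be present in diluted, unhaemolysed serum. Incomplete conversion itself cancels out, because the standards get the same enzyme and timing.

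Next I wonder whether N-ethylmaleimide distorts the result. It would have to inhibit the enzyme appreciably or consume a sizeable share of the peroxide or nanosheets. Glucose oxidase is a flavoenzyme that does not depend on an exposed catalytic thiol, so I expect little inhibition. Serum thiols total roughly 0.5 mM, so a small excess leaves only micromolar reagent in the final mixture. At pH 6 its reaction with peroxide is very slow, it is not an effective reductant of manganese dioxide, and its weak absorbance near 300 nm is negligible at 346 nm. I can dismiss it.

That leaves the dilution. The standard is expressed as a final concentration, and the 100-fold factor already covers every addition, so I multiply 50 μM by 100. The analyst should report a serum glucose concentration of 5.0 mM, or about 90 mg/dL.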